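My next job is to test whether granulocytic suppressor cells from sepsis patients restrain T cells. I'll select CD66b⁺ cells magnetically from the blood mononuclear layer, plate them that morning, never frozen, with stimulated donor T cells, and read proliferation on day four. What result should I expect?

The usual fear is that freezing destroys suppressor activity, but these cells go in fresh.

I'm less comfortable naming a cell type from the single antigen used to catch it. Cells in an unusual state can display a label thought to belong to others. When rat fat stromal cells are reprogrammed, Sox10 alone turns on the oligodendrocyte marker O4 without full conversion, so counting O4 overstates success.

My wells could likewise hold fewer granulocytes than I think. Proliferation may well fall, but I might credit the wrong cells. In sepsis, these beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytic ones, and both score as pure. Those with low HLA-DR resemble monocytic suppressor cells. I can't predict their share.

So I'll stain each input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR, and report both fractions. To attribute suppression to granulocytes, I'll sort CD66b-high CD14⁻ cells and test those.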